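Scavenger cells in the worm C. elegans glow as they collect a fluorescent peptide secreted by neurons. Stimulating a few of those neurons can dim them without brightening the scavengers, probably in part because other neurons keep secreting regardless. The source cells are the better place to look.

Geneticists lose signals too. Variants that disrupt a regulatory protein's binding sites may matter in just one cell type, and their enrichment fades when all of a tissue's open DNA is tested together. In both cases, a total says little about one contributor.

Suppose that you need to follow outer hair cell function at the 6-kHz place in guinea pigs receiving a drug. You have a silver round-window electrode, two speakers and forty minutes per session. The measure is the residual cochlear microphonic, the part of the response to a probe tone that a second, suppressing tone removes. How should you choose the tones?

The electrode, like the scavenger cell or the tissue-wide test, pools many sources. These sources can also oppose each other. A suppressor close to the probe frequency selects cells at the probe's traveling-wave peak, where phase turns so quickly that their currents largely cancel. Healthy cells could appear nearly silent.

You cannot sort currents afterwards as you can DNA regions, so the tones must select cells that act together. In chinchillas, a near-frequency residual at 4 kHz lies about 18 dB below the probe-alone response, even with visible spectral ripples. Octave spacing leaves it only about 8 dB down. Guinea pigs may behave similarly, but need a pilot.

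1. Put the suppressor at 6 kHz, because the residual reports the suppressor's place.
2. Put the probe near 2.9 kHz.
3. Start with the probe at 30 dB SPL and the suppressor at 55, from separate speakers.
4. Compare this pair with a closely spaced one, and require baseline residuals at least 6 dB above noise before dosing.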